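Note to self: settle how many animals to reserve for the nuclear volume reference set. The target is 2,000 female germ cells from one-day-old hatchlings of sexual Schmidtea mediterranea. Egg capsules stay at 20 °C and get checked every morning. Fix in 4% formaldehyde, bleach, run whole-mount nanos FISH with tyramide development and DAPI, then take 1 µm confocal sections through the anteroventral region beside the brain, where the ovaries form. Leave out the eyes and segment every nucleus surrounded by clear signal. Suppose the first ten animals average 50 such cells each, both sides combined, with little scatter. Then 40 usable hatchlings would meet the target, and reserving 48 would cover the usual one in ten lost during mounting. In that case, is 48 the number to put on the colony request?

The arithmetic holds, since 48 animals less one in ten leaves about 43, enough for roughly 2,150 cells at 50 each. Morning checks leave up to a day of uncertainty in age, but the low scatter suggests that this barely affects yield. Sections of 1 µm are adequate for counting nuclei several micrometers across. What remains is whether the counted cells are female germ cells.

The margin for mistaken identity is thin. With 2,150 cells expected and 2,000 needed, about 93% of those segmented must be the right kind. Ventral position argues against male germ cells, which lie dorsolaterally, but nothing in the protocol tests whether somatic cells beside the brain also express nanos. A second marker would do so. Germ cells express piwi-1, as neoblasts do, so they should carry both transcripts, whereas differentiated somatic cells should lack piwi-1.

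How many cells fail that test cannot be reasoned out from the counts, and the estimate rests on limited experimental data from hatchlings. In this region at one day old, more than half fail and are probably somatic, leaving about four in ten as germ cells. That proportion should not be carried over to other ages. Here it turns 50 cells per animal into about 20, so 48 hatchlings would deliver less than half the target.

Reserve about 112, which leaves 100 after mounting, and measure only nuclei surrounded by both nanos and piwi-1 signal. Score individual optical sections, since a projection can superimpose a neighboring neoblast. Double-label ten animals first and use their yield to confirm or revise the reservation before collecting the rest.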